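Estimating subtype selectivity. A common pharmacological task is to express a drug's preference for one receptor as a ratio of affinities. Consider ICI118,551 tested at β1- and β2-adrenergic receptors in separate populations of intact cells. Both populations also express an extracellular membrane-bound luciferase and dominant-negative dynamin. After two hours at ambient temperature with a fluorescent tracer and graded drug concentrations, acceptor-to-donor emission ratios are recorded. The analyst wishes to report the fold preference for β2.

A selectivity ratio inherits the errors of both curves, and here the β2 curve should be measured again with the two-hour incubation on ice. At ambient temperature, low concentrations of ICI118,551 increase bystander BRET at this receptor, making a sigmoid fit unreliable. Inhibiting dynamin does not hold surface density constant, since receptors can still be delivered to the membrane. Such delivery may explain the increase, but this is unconfirmed. Cold incubation restores normal competition.

The β1 cells should be chilled too, so that the affinities are comparable. The artifact is established only for β2 with this drug, and parallel warm and cold plates will show whether β1 shares it.

Plates are read unwashed, promptly after substrate addition. Each ratio R is converted to 100 × (R − tracer-free ratio)/(tracer-only ratio − tracer-free ratio). Reproducible values above 100 must be investigated and retained. For monotonic curves, a one-site fit gives IC50, and Ki = IC50/(1 + [tracer]/Kd), with each subtype's Kd determined on ice. Selectivity is Ki(β1)/Ki(β2). It is reported with its temperature, once longer incubation has been shown to leave both IC50 values stable.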